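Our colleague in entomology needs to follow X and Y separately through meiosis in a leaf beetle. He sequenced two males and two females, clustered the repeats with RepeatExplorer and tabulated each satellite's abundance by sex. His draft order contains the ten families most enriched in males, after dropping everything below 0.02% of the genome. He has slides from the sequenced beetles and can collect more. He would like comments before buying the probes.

Most people would begin with the top male/female ratios, as he has, but spending everything there will miss good markers. With A for the autosomal amount, the ratio is approximately R = (A_male + X + Y) / (A_female + 2X). A large A holds R near 1 despite a prominent Y block. Equal amounts at the tip of X and the middle of Y also give 1. Even his best candidate, with a large absolute excess, could be an autosomal cluster that varies among beetles.

I recommend rebuilding the order as follows.

1. Calculate R after normalizing to library size. Restore the rare families with R ≥ 2 or no female reads. Their ratios are noisy, but they may provide Y-exclusive probes.
2. Allow at most five probes for families with R ≥ 2, no female reads or R < 0.75. Work from abundant to rare in each direction.
3. Commit the other five or more regardless of R. This is the change that matters most. Begin with any mapped to sex chromosomes in related beetles.
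4. Add families that share a supercluster with ribosomal DNA, particularly if silver staining shows a nucleolar organizer on the sex pair.
5. Complete the set with clearly tandem families, drawing on both the most abundant and those around 0.1–0.25% of the genome. The largest may be diagnostic, dispersed or alike at every centromere, so try the top few on both sexes.
6. Hybridize several males and females, including the sequenced beetles. Record arm, position, site number and intensity. Where both chromosomes are labeled, orient the arms with a second marker in another color. Require consistent differences, since X sites can vary too.

These proportions rest on few species, and the case for rare families rests on one with a highly differentiated W, so his slides must decide. Barely differentiated sex chromosomes may have no diagnostic satellite.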